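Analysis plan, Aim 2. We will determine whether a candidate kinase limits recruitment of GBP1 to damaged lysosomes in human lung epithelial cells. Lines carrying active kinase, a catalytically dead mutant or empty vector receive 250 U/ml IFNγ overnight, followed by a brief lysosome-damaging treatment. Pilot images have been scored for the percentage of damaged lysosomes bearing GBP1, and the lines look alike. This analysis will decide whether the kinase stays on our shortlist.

The IFNγ dose sets how much GBP1 the kinase has to control, and 250 U/ml may supply enough to overwhelm it. A lysosome that loses half its coat can also remain positive. The pilot therefore leaves recruitment unresolved.

We will first measure GBP1 abundance and loading in vector cells at 0, 0.1, 0.3, 1, 3, 30 and 250 U/ml. Evidence for masking is limited, so the useful range must be established in these cells. All three lines will then be compared at the lowest reliable dose, another on the rising curve, and 250 U/ml, with checks for similar GBP1 expression.

Damaged lysosomes will be selected by galectin-3 staining, initially 20–40 per condition per experiment. We will record background-subtracted GBP1 intensity at one unsaturated exposure and report distributions beside percentages. The endpoint at each dose is 1 − (mean active intensity / mean control intensity), with confidence intervals across experiments.

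An activity-dependent reduction that fades with increasing IFNγ will support masking. We will drop the candidate if intensity is unchanged throughout the responsive range.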